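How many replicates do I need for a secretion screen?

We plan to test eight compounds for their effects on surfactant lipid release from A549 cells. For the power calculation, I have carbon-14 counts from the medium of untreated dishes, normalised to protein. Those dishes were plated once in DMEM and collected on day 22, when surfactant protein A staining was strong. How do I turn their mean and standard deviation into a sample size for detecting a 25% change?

Normally you would use those values directly, but yours describe declining cultures. By three weeks, secretion is poor, phosphatidylglycerol synthesis is largely gone and dying cells can contribute lipid, however strong the staining.

Repeat the pilot at 3,000 cells per square centimetre, labelling serum-free with 0.5 µCi/mL carbon-14 acetate for 48 hours ending on day 7. Output per protein peaks roughly then, although flanking harvests on days 4 and 10 should confirm it. From the new data, replicates per group are approximately 16 × [SD ÷ (0.25 × mean)]², for 80% power at 5% significance before multiplicity correction. Screen at that same age.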